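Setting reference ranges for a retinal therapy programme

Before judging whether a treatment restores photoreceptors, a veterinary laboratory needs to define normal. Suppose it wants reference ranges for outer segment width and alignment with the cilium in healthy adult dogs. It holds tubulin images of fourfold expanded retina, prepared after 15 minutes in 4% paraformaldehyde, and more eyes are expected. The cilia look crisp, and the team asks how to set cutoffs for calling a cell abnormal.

Build the ranges from new eyecups fixed for 3 hours in 4% paraformaldehyde and a further 24 hours in 2%, and prepare treated eyes identically. After only 15 minutes, dog outer segments break and swell irregularly, probably because their membrane stacks are poorly stabilized. Cutoffs drawn from such material would count preparation damage as normal variation and could conceal disease. Crisp cilia offer no assurance, since they survive either schedule.

The extra crosslinking still allows about fourfold expansion and leaves centrin and CEP290 in place. Retain the 90-minute SDS denaturation at 95°C, because long fixation is only known to work alongside it.

Admit a healthy specimen to the reference set after two separate checks. Its rhodopsin and cone arrestin outlines should resemble those in an unexpanded section, and its gel diameter should have grown about 4.2 times. Then correct widths for expansion and derive the ranges, accounting for cells being clustered within dogs. Support for this schedule is limited and preservation has been judged visually, so confirm corrected widths against unexpanded tissue before adopting any cutoff.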